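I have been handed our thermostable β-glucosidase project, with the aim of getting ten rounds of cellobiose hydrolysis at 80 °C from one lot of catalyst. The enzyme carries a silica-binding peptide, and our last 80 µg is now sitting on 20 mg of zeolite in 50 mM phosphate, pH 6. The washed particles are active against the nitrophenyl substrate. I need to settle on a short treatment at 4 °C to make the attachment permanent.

I will crosslink with 10% glutaraldehyde, since I only get one attempt. My pellet needs 400 µL, and 400 × 10 ÷ 25 gives 160 µL of 25% stock, leaving 240 µL for buffer. It gets 1.5 hours on the cold rotator, followed by three 2 mL washes.

My instinct was 0.5%, but that risks leaving about half my activity free to come off. Glutaraldehyde cannot tie protein to bare zeolite. It has to join neighboring enzymes, and that is probably slow when they are thinly spread, cold and at pH 6.

To see whether it worked, I will expose a sample to 1 M betaine, pH 6, for five minutes at room temperature, three times over. A portion saved before crosslinking should shed its enzyme under the same treatment. I will assay input, liquids and solids. Active eluates would mean too few links, whereas a shortfall in the total would suggest damage or poor substrate access.

Ten percent is not an established optimum, so the untreated portion also goes through the cellobiose cycles.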